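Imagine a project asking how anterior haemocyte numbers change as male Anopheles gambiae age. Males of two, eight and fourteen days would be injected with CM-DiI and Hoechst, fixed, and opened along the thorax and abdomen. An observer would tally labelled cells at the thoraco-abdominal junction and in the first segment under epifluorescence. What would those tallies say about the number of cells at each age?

A haemocyte enters the tally only if it stays in place and stands out from its surroundings. We can therefore write the dissected count as N × r × v, where N is the original number, r is the fraction retained and v is the fraction of those that can be recognised.

In young adult females, dissection can lower the first-segment count, and torn flight muscle can absorb CM-DiI. If the favoured explanation is right and that muscle hides nearby cells, cutting reduces v. If cells are also pulled away, it reduces r. Should males behave similarly, an apparent age trend could mix changes in N with changes in damage.

Counting before cutting removes the dissection's contribution to both terms. As a precaution, view fixed, unopened males through the dorsal cuticle and score doubly labelled cells, checking visibility at each age in case the cuticle conceals some.

If that is costly, count about 15 males intact, spanning your ages, then dissect and recount them while looking for freshly stained muscle. Use dissection only if those counts hold, and otherwise build the age curve from intact males.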